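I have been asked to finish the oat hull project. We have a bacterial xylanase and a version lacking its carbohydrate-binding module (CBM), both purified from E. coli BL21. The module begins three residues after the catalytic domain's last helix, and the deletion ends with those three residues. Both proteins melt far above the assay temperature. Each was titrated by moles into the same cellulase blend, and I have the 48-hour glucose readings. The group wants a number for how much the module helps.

Curves like these come from cutting off a module and keeping whatever preceded it. When that remainder is a long glycosylated linker, it can hinder the enzyme on biomass and exaggerate the module's value. Reports are mixed, so one checks by also making the bare domain.

Here I have only three unglycosylated residues past the helix, a margin I would keep for stability anyway. My deletion already is the bare domain. I will interpolate the molar doses giving equal glucose and report the deletion's dose divided by the full-length dose.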